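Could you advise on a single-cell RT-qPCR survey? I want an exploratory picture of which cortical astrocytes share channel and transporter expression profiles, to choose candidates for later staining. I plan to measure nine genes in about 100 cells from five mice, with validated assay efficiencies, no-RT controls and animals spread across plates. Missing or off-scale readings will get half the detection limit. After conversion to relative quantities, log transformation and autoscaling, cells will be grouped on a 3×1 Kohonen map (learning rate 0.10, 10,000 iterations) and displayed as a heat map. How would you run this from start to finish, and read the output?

A Kohonen map assigns each cell to the node with the most similar expression profile, adjusting the nodes as it trains. Three nodes will divide even a continuum into three bins, while your learning rate and iteration count should mainly affect borderline cells. That suits your purpose, because candidates come from expression differences visible in the heat map, and staining will test them.

Start by checking melting curves and no-RT controls and removing failed cells. Convert Cq values to relative quantities using your efficiencies, and fill missing readings as planned. Avoid reference-gene normalisation, since individual transcripts fluctuate widely between single cells. Take log2 values, autoscale each gene, and train the map. Then order the heat map by node, with mouse and plate marked alongside.

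Read each colour as high or low relative to that gene's mean. For each group, tabulate the fraction of cells expressing each gene and the level among positives. Choose for co-staining the genes that rise together or contrast most clearly between groups across several mice.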